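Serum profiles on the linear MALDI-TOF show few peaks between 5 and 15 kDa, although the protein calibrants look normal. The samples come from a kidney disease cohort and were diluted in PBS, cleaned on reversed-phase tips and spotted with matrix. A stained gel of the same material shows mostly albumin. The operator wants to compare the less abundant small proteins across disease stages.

Restart with water as the diluent, mixing 50 µL serum, 50 µL water and 150 µL acetonitrile. At this 60% concentration, abundant proteins precipitate while small ones can stay dissolved. PBS makes small proteins precipitate sooner, and later desalting cannot recover them. Using 50% leaves extra albumin, and urea is unnecessary because acetonitrile partly unfolds proteins.

Bath-sonicate for 10 minutes at 20 °C, spin for 10 minutes at 12,000 × g, and vacuum-dry the supernatant before cleanup and spotting. Retention varies, so blot both fractions for representative targets.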